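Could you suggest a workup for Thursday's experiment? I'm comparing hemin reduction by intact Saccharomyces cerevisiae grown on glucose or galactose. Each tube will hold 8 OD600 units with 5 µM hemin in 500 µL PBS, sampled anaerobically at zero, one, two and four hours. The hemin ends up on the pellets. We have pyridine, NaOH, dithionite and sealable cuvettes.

Most people would reach for 40% pyridine, but on cells it produces a creeping ferrous signal, probably from lysis, and would overstate both activities.

Stay in the chamber and suspend each pellet in 600 µL of 10% pyridine/0.2 M NaOH. After 1–2 minutes, spin. With the cells gone, bring pyridine to 20% by mixing 500 µL extract, 125 µL PBS and 375 µL of 40% pyridine/0.2 M NaOH. Support for these concentrations is limited, so verify that sealed readings hold steady. Compare your cultures by the time slopes of 100 × A557 before dithionite / A557 afterward.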